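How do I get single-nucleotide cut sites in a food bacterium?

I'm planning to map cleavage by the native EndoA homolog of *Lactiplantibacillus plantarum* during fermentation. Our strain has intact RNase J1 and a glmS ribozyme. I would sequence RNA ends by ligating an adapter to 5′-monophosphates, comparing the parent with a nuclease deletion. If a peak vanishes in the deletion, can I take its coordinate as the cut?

A vanishing peak shows dependence on the enzyme, but doesn't locate the bond. EndoA-family nucleases leave 5′-hydroxyls, which your ligation cannot capture. In *Bacillus subtilis* lacking RNase J1, EndoA and glmS cuts give monophosphate peaks two nucleotides downstream, sometimes four or more for EndoA. Deleting EndoA removes its shifted ends along with its original ones.

That shift hasn't been established in related species or with RNase J1 present. If it happens in your cells, your coordinates would land too far downstream, so compare them with independently located cuts.

1. Inspect glmS and any expressed sites whose cut position is known. With +1 as the first nucleotide after the cut, compare +1 and +3. A workable peak exceeds 10 reads per million coding-sequence reads and 7.5 times the local background. Calculate background as the 90% winsorized mean (extreme counts capped) of the downstream 50 nucleotides, skipping the nearest two.

2. Leave sites dominated by +1 uncorrected. Dominance at +3 or later flags a shift. No peak is uninformative, so test expression and cleavage in the next step.

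3. Locate your candidate cuts with Rend-seq, an end-enriched sequencing method. Use 25 seconds of fragmentation and select 15–45-nucleotide fragments. It captures ends by cDNA circularization, including hydroxyl ends, but can't distinguish their chemistry. Any shifted ends can appear too.

4. Confirm with the upstream fragment's 3′ end, including T4 polynucleotide kinase dephosphorylation in the Rend-seq preparation. In *B. subtilis*, this uses a strain lacking PNPase, RNase R, RNase PH and YhaM, so you would need a comparable exonuclease mutant. Those deletions also bring out EndoA cleavage not seen in wild-type *B. subtilis*, so compare against your parent strain.

Without Rend-seq access, first try phosphorylating the RNA before ligation, and check that this recovers +1 at glmS. Skip any blanket two-base correction, and publish exact coordinates for the cuts you have independently confirmed.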